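Two molecules often owe part of their interaction to whatever lies around them, and look feebler when it is taken away. Some nanobodies, which are small antibody fragments, bind a receptor on cells only when it holds a particular drug, possibly because they touch both. Stain without the drug, and you reject real binders.

Likewise, a fucose sugar helps one form of alpha-1-antitrypsin capture elastase, but only while the ends of its sugar chain remain, probably because it steers them into place. Clip them off for easier analysis, and the fucose seems irrelevant. Each tidier assay omits a contributor.

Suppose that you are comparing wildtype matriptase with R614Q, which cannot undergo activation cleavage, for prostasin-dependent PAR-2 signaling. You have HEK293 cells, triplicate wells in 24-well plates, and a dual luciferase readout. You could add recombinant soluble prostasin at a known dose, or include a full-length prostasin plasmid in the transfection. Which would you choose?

Ask what the more controlled option leaves out, because a weak interaction may depend on it. Prostasin is normally tethered to the membrane where matriptase sits. That tether corresponds to the drug or the chain ends, though it probably helps by keeping the proteases together, so you can't restore it with an additive. Omit it, and you risk rejecting a working mutant and concluding that cleavage is required.

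Indeed, soluble prostasin stimulates wildtype but gives a false negative with R614Q, which signals about equally well when active, anchored prostasin is coexpressed. Choose the plasmid. Use 100 ng per well, with 100 ng each for matriptase, PAR-2 and the inhibitor HAI-1, plus reporters. Run empty vector and inactive S238A prostasin alongside, and divide each firefly/Renilla ratio by its matching no-matriptase ratio.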